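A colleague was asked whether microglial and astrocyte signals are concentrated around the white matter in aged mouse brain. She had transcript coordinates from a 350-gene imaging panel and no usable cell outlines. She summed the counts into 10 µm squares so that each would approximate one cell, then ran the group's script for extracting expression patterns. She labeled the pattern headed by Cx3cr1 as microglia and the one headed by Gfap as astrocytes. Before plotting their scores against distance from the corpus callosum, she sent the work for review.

The distance plots will only be meaningful if those patterns represent cell types, and the grid puts that in doubt. With a few hundred genes, independent component analysis (ICA) on cell-sized bins can produce components that describe one gene each, probably because sparse fragments give markers little chance to vary together. Her astrocyte curve could therefore be just a Gfap curve. Since white matter astrocytes express more Gfap than most cortical astrocytes, it could look convincing while missing much of the population.

ICA can separate cell types that share a bin, so 40 µm is a better starting point. She should settle the width as follows.

1. Build grids of 10, 20, 30, 40, 60 and 90 µm, excluding bins with fewer than five transcripts.
2. Normalize each with sctransform and run FastICA on all genes with about 100 components.
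3. Flip each component so that its most extreme weight is positive, and retain those whose kurtosis exceeds 3.
4. Within each component, calculate z = (loading − mean loading) / standard deviation of loadings. Count genes with |z| ≥ 3 as contributors.
5. Plot the share of components with one contributor, and the share with at most three, against width.
6. Select a width safely above the sharp rise in those shares that still distinguishes the corpus callosum from adjacent tissue.

High kurtosis, repeatable components and pure-looking bins would not justify the original grid. Kurtosis increases as bins shrink, one abundant gene can give a stable component, and nearly empty bins look pure.

At the chosen width, she should verify that both glial components have sensible maps and several coherent markers, merge redundant components, and remove artifacts, uninterpretable signals and those limited to a few bins. She can then plot component weights against distance. Those curves will describe regional signal, and any claim about expression per cell will still require segmentation.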